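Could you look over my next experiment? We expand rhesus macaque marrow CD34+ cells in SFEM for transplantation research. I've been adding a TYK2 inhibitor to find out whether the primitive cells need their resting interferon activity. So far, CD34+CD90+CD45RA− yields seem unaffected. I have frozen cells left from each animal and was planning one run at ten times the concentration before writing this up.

Escalating the dose is the customary response, but it leaves your culture environment unchanged. SFEM contains albumin and favors maturing cells that release inflammatory cytokines. These may cover for lost basal interferon signaling even when the target is fully blocked. I would spend your vials this way.

First, establish that your cells survive in an albumin-free polyvinyl alcohol (PVA) formulation. The evidence for masking is from mice, and neither the recipe nor the effect is assured for macaques or TYK2.

Next, titrate in PVA and take the lowest effective concentration forward. Give every animal four arms: vehicle and drug in each medium. Check that PVA really yields fewer lineage-positive cells and less CCL5, IL-1β and IFN-β.

After a week, calculate log(drug count/vehicle count) for your primitive population and compare media within animals. A larger loss in PVA argues against dispensability, especially if a second inhibitor agrees.

Finally, measure target engagement in both media, since albumin could simply reduce exposure. Name the medium in whatever you conclude.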